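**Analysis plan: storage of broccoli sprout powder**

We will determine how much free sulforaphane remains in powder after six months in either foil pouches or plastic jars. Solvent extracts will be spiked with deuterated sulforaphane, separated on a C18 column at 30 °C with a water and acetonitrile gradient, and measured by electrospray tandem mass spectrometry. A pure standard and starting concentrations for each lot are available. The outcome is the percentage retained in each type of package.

Quantitation will follow ordinary internal standard calibration. Sulforaphane can be lost during separation when it spends minutes in a gas chromatography column much above 150 °C, and that setting calls for a low oven hold. Our separation takes place in liquid at 30 °C, so that heat exposure is absent and the usual gradient will be used unchanged.

We will prepare calibrators spanning the expected concentrations and fit the ratio of analyte area to deuterated standard area against concentration. Each batch will include blanks and quality control samples, with extracts from both package types injected in random order. Spiked powder will be used to check extraction recovery, and samples above the calibrated range will be prepared again at a greater dilution.

Concentrations will be converted to milligrams per gram of dry powder. Retention will be calculated as 100 times the final content divided by the starting content. We will compare packages within each lot and report the mean difference with its confidence interval. These results will describe free sulforaphane only.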